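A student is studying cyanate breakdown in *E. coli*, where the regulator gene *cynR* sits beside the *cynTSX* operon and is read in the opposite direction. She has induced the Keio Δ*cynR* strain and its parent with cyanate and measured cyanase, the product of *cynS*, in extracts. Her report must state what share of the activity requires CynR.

The regulator and operon start close together, so deleting one could damage the other.

**1. Why might her comparison mislead?**

Library deletions follow the gene boundaries assumed at construction. If this one removed the operon's promoter, cyanase would be low regardless of CynR's role, in every replicate. Whether it did must be checked.

**2. What should she do first?**

She should locate the construction primers' homology arms in the parent genome, or sequence both cassette junctions. Everything between the arms is gone. She should compare that interval with currently annotated genes, ribosome binding sites, promoters and regulator sites on both strands. If the operon or its control region is damaged, she has a combined disruption and needs a narrower, sequenced deletion inside *cynR*.

**3. How does she obtain the share?**

With a clean deletion, she calculates (parent − Δ*cynR*) / (parent − Δ*cynS*), assuming equal background activity across strains. Supplying *cynR* alone on a plasmid provides a check, because it should rescue a clean deletion but cannot repair the operon.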